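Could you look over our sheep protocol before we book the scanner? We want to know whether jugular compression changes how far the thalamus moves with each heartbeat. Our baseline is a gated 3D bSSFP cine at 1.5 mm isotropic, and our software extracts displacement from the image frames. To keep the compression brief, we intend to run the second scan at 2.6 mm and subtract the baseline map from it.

Acquire both conditions at 1.5 mm, or both at 1.8 mm if time is tight. If your software uses phase-based optical flow, voxels coarser than about 1.8 mm can inflate displacement, so your subtraction could show an increase that compression never caused.

You might expect large voxels to average motion down. However, the estimator divides temporal phase change by spatial phase gradient, both derived from image intensity, and blur need not reduce that ratio. Fluctuating brightness where tissue and fluid share a voxel may also pass for movement, though this explanation is untested.

Pad the images to a common matrix, start with a Gaussian window of σ = 6 mm, and fix the settings across conditions. These precautions alone would not rescue the 2.6 mm scan. Log heart rate too, since it can alter amplitudes.

The 1.8 mm limit rests on qualitative human evidence, with no correction factor. Check it by scanning one uncompressed sheep twice at each candidate resolution and comparing the differences between resolutions with those between repeats.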